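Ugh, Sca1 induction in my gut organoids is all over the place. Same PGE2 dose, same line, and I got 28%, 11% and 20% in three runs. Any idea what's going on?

My first suspect is the state of the organoids when you treat them. Sca1 marks a repair state, so time since splitting, fragment size and crowding all shift it. Check your vehicle wells from those runs. If they rise and fall with the treated wells, suspect the cultures or staining, and if they're steady, suspect the PGE2 or the day you dosed.

- For the cultures, plate a fixed number of similar fragments (about 100 per dome), treat on the same day after splitting and harvest after exactly the same interval. In mouse small intestinal organoids, PGE2 tends to induce more Sca1 in the first three days or so, while YAP, which drives the repair state, is still active.
- PGE2 loses activity in medium and with repeated thawing. Use single-use aliquots from -80 and dilute just before dosing.
- Medium age and Matrigel lot can change the response, especially with conditioned R-spondin, so keep to one batch of each.
- Uneven digestion or gating can skew the percentage. Fix the TrypLE time and cell number per stain, gate live singlets and use an FMO control. If Sca1 is a smear, compare median intensity too.

Next run, compare old and fresh PGE2 on sparse and dense domes from one split, in triplicate with vehicle controls. Scatter within triplicates points to plating or staining.

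If it still wanders, titrate PGE2, as you may be on the steep part of the curve. Some spread is normal, so always compare treatments within a run.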